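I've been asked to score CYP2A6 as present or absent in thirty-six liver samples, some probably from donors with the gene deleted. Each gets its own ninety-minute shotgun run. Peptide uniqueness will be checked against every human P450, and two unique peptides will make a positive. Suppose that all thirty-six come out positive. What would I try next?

Shared sequence is the obvious worry, but the uniqueness check already removes peptides common to several P450s.

What bothers me is that a trace and a flood get the same score. Any test like that overcalls if its negatives aren't silent. Here, deletion donors could show a handful of CYP2A6 peptides, perhaps carried over, perhaps misassigned from relatives, and I'd wrongly report that everyone makes the enzyme. Requiring zero peptides for absence would be worse.

So I'll ask how much of the protein appears, and how strongly. My scorable region will be all residues seen in exclusive peptides anywhere in the set. For each liver I'll plot the percentage of that region covered against mean counts for one set of non-overlapping peptides spanning it, with a genotyped negative if I can get one. Coverage is usable because these are separate runs, whereas a mixed tandem mass tag batch would spoil it. Given a gap, I'll call the strong, nearly complete group present and the weak, scattered group probably absent, then have representatives sequenced. Given a continuum, I'll report abundance.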